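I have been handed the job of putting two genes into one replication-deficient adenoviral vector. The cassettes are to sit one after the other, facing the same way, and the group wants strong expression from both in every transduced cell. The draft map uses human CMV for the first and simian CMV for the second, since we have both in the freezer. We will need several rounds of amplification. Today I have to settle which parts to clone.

My first thought is that 61% identity makes these promoters different enough. But short conserved patches probably suffice for recombination, and this pair can strip the first gene from most genomes within three passages. I would still see a good titre and a correct plasmid. So I will pair human CMV with the unrelated EF1α promoter, use distinct polyadenylation signals and accept possibly lower expression. Evidence across constructs is sparse, so I will also digest working-passage viral DNA beside the plasmid and confirm that the first gene's band keeps its relative strength.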